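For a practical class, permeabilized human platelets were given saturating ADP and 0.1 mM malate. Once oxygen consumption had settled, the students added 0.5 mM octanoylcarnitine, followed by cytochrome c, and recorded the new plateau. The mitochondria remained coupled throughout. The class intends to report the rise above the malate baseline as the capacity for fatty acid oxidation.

1. When can this fuel give a misleading reading?

Limited evidence shows that it can reduce flux when added to permeabilized platelets or blood mononuclear cells already uncoupled on NADH-linked substrates. Electron transfer capacity is then underestimated.

2. Does that concern apply here?

It does not. These platelets were coupled and received the fuel after ADP and low malate, which is the appropriate order.

3. What should the class calculate?

They should proceed as intended, subtracting the low-malate flux from the flux after cytochrome c.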